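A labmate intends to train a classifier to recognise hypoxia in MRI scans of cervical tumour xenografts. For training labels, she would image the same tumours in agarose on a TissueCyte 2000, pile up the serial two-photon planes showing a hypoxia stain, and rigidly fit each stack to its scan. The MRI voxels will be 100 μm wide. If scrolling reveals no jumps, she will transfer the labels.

**Review:** Scrolling for jumps tests only neighbouring planes. In TissueCyte 2000 stacks of agarose-embedded tumours, neighbours agree to around 20 μm while the ends separate by up to a few hundred microns. Rigid fitting cannot undo that skew, so labels can land in the wrong voxels.

She should embed fluorescent spherical beads around each tumour, since a sphere's slices share one centre. She should then plot bead-derived x and y offsets against depth, subtract shared shifts, and check that unfitted beads straighten. Training should start once MRI landmarks independently confirm the corrected geometry.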